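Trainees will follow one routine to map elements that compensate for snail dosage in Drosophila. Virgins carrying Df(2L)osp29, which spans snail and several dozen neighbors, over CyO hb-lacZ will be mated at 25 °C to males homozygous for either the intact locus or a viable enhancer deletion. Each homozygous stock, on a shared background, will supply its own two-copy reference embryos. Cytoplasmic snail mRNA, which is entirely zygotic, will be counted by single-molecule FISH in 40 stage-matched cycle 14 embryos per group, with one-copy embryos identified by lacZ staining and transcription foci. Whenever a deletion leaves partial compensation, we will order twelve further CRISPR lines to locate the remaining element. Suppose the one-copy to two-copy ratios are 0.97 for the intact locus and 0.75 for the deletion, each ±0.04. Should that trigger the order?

Without compensation the expected ratio is 0.50, and 0.75 ± 0.04 lies well clear of both that and 0.97, so noise is a poor explanation. A simple reduction in enhancer strength should cancel, because the deletion has its own two-copy reference. The balancer carries snail, and misclassified embryos would raise the ratio, but lacZ and transcription foci together make that unlikely. Maternal snail RNA cannot contribute because the message is entirely zygotic.

The deficiency, however, also halves several dozen other genes, in the mothers as well as the embryos. Every one-copy embryo comes from a deficiency over balancer mother, while every reference comes from a homozygous stock mother. At cycle 14, maternal products still strongly influence transcription, RNA turnover and timing, so even a zygotic message can depend on maternal genotype. Neither stage matching nor the background shared by the two stocks removes this difference.

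The intact ratio does not exclude such an effect, because it contains the same mismatch. For illustration, a 1.5-fold increase in eggs from deficiency mothers would turn true ratios of about 0.65 and 0.50 into those observed. The deletion would still impair compensation, but no residual element would remain to be found. Nothing shows that an effect this large exists. However, the order rests entirely on the excess over 0.50, and the routine would carry any bias into all twelve lines.

The result should not yet trigger the order. Existing stocks can supply females carrying the deficiency over the allele being tested, to be crossed to males homozygous for that allele. This gives one-copy and two-copy siblings from the same mothers, distinguishable by their snail transcription foci. Confidence is high that this comparison is worth the extra generation. It should become the routine for both alleles, with the lines ordered only if the deletion ratio stays clearly above 0.50.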